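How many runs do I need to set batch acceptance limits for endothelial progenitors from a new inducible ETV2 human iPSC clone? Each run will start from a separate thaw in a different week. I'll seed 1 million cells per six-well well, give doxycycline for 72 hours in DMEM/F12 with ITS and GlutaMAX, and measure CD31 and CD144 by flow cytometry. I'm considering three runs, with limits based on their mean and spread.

People often worry that such replicates aren't independent, but separate thaws in separate weeks take care of that. However, every run will contain the same optional growth supplement. If a standing ingredient suppresses the outcome, repetition measures the suppressed value more precisely, and that value becomes the definition of normal.

Here the ingredient is the insulin in ITS, which lowers purity in ETV2-only induction. Why it does so isn't established, and I can't give you the size of the drop. Your limits would probably sit too low, so you would routinely approve batches with avoidable unconverted cells.

Settle the conditions before collecting the statistics. Induce in plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, rinsing first and replacing it daily. Don't swap in Advanced DMEM/F12, which contains insulin and gives only about 30% purity. Because cell numbers decline in plain medium, the wells must start nearly confluent, so include 1, 2 and 3 million cells per well in each of your three runs. Record yield as well as purity at 72 hours, and base your limits on a density that consistently exceeds 95%, if your clone reaches that benchmark.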